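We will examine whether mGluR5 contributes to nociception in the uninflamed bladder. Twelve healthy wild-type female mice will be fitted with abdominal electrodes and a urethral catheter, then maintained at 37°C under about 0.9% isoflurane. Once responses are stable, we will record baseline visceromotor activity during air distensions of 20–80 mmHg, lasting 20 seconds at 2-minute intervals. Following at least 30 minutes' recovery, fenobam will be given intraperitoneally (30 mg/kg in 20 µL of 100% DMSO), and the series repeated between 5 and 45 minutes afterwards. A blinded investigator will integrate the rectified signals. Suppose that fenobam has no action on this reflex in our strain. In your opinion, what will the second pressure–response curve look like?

Visceromotor recording was developed largely in rats, and a before-and-after comparison relies on the animal tolerating the vehicle and keeping a steady reflex. The question is whether a mouse, at a tenth of the weight, does both.

Small size makes the undiluted DMSO worth checking. In a 20–25 g mouse, 20 µL is roughly 1 g/kg. DMSO can block nerve conduction at high local concentrations and irritate the peritoneum, but this droplet should disperse quickly, reaching only about 0.15% in body water. That is well below the several percent associated with conduction block, and clear systemic depression generally takes larger doses. Brief irritation might touch the earliest distensions, but is unlikely to shift a curve collected over 40 minutes.

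Mice also cool readily, and their reflexes can drift with anaesthetic depth or repeated distension. However, you hold temperature and isoflurane constant, wait for stable responses, and use brief, spaced stimuli with a recovery period in uninflamed bladders. Some individual drift will remain, but marked sensitisation or rundown shared across twelve animals is unlikely.

If fenobam is inactive, I would expect the second curve to lie close to the first, with small responses at 20 mmHg rising progressively towards 80 mmHg, and no substantial change in slope or maximum. A DMSO-only group would help you attribute any shift you did see, but I would not predict one from this dose of vehicle.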